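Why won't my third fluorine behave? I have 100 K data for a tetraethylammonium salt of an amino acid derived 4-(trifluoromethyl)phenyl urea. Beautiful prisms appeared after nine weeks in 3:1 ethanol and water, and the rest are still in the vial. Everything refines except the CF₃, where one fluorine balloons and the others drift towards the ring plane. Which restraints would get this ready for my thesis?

The standard fix is two restrained orientations, but that can make the wrong atoms look acceptable. Your CF₃ may have become a carboxylic acid during those wet weeks. How often this happens is unknown, so check before restraining anything.

Calculate a difference map with all three fluorines omitted. COOH leaves two peaks, roughly 1.21 and 1.31 Å from a planar carbon. Then submit your mother liquor and, separately, rinsed prisms for high-resolution negative electrospray. Conversion makes the anion 23.998 Da lighter. If both tests agree, refine two oxygens and correct the formula. Model disorder only if fluorine is supported.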